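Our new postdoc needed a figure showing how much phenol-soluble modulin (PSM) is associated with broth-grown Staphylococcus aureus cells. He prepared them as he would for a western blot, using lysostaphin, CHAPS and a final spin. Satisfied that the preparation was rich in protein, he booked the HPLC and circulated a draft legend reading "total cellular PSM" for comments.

I told him to start again with intact cells and remove "total". Abundant protein does not imply good PSM recovery, and cleared lysates yield less PSM than whole-cell CHAPS washes, possibly because released proteins or lipids trap the peptides. He should vortex an undigested pellet from 5 ml in 300 µl of 2% CHAPS for 10 minutes, spin at about 20,000g for 5 minutes, and assay the supernatant as extractable surface PSM. Evidence on the shortfall is limited, so he should measure it using lysed and intact halves of one pellet.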